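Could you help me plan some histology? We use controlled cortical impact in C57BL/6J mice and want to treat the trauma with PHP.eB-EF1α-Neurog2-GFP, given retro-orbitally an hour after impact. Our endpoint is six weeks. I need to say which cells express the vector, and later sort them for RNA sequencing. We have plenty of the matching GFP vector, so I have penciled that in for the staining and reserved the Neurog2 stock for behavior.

What stands out is that your treatment carries a transcription factor through injured endothelium, while your staining vector carries only GFP. Injury and cargo can each change which cells end up labeled. After stroke, vessels can account for about half of reporter-labeled cells yet almost none with a neurogenic cargo. That evidence is narrow and may not transfer to trauma or Neurog2, so measure it as follows.

1. Spend some Neurog2 stock on the histology. This matters more than anything else here. Inject impacted mice retro-orbitally at one hour with the full treatment dose. Run impacted and healthy GFP-only groups alongside them to separate the effects of cargo and injury.

2. Add independent lineage tracing, because Neurog2 might change cell identity. A green neuron alone does not tell you what that cell was at injection.

3. Harvest around day 3, day 7 and week six. The endpoint alone would miss passing expression in endothelium or astrocytes.

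4. Stain for GFP and Neurog2 with CD31 for endothelium, NeuN for neurons, GFAP for astrocytes, Iba1 for microglia and macrophages, and Olig2 for oligodendroglia. Include the capsid's receptor, Ly6A, though a change in it would not prove a mechanism.

5. Score the contusion core, its border and the opposite hemisphere separately. Give cells per area as well as percentages, since a smaller lesion changes the tissue you sample.

6. Size each sorting pool from that vector's own pilot. Divide the cells required by the product of GFP-positive cells recovered per mouse and the target cell fraction, then confirm yields by cytometry. Compare like cell types, because total green pools may differ simply in composition.

7. Assay apparently negative populations for cargo RNA and vector genomes. Dark endothelium may still transcribe the cargo and respond to it. GFP counts cannot tell altered barrier crossing from silencing, weak expression or cell loss.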